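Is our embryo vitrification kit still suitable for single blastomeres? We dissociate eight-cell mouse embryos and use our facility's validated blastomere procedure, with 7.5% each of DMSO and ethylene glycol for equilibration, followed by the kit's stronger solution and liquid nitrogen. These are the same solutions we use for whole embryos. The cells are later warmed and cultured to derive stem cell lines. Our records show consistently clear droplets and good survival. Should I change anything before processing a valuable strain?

A quick answer of "smaller cells need only a third of the dose" would apply an imaging rule to a cell bank, and it could cost you the cells.

That rule matters when blastomeres are blotted on electron microscopy grids, plunged into ethane and imaged while frozen. The cryoprotectant is then still around the proteins, where it lowers contrast and hampers subtomogram alignment. In that work you titrate down to the vitrification threshold. For 6/8-cell mouse blastomeres, this means 2.33% of each agent, since 1.75% leaves some crystalline ice.

You are warming your cells and growing them. Electron contrast plays no part in your result, so there is nothing to recover by diluting. Your solutions must prevent ice during both cooling and warming on your carrier, and a dose that suffices on a blotted grid offers no such assurance.

Go ahead with the validated procedure. Keep its concentrations and exposure times, load the specified small volume, warm rapidly and follow the dilution steps. Continue recording survival and outgrowth as you normally would.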